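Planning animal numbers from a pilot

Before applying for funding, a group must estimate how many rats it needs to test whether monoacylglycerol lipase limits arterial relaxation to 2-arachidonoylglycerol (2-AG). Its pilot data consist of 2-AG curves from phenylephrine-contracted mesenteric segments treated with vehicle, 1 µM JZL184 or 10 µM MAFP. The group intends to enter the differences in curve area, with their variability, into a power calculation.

A power calculation inherits any bias in its pilot. At these concentrations, the inhibitors may themselves relax the arteries, inflating the apparent effect and suggesting too few animals. Repeat the pilot with 300 nM JZL184 or 30 nM MAFP, allowing 40 minutes for covalent inhibition to develop. Because the onset of direct relaxation is poorly defined, first compare inhibitor-only and vehicle segments across the whole recording period. Decrease any concentration that weakens tone, rather than adding phenylephrine. Calculate animal numbers only from curves obtained under conditions that pass this check.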